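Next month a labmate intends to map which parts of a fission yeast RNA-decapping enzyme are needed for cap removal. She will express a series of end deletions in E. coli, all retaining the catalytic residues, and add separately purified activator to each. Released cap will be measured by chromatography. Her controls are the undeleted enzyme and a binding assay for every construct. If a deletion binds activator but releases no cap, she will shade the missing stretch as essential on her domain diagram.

The screen is a good first pass, but the shading rule needs changing. A construct that works after mixing gives a usable answer, and she can keep preparing it that way. A construct that fails needs to be co-expressed with the activator before its missing stretch is judged.

The reason comes from a bacterial enzyme, ExoS, and its human partner, 14-3-3β. With proteins made in E. coli, the ExoS catalytic domain is switched on by adding partner, provided that it has its tail. Remove the entire tail and the mixture is inactive, although the proteins still bind. Make those same two proteins in one cell and the complex is active. This false negative is known for that single truncation, so it gives her a reason to check the decapping enzyme without telling her what she will find.

Both of her controls would pass in such a case. The undeleted enzyme cannot show that a shorter protein folds and survives by itself, and a binding assay cannot show that the bound enzyme is functional.

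For each inactive deletion, she should do the following.

1. Express it together with the activator and purify the two as one complex, including deletions that bind tightly.
2. Grow a parallel culture of the deletion alone, in the same strain with the same induction, and add activator after purification.
3. Make a catalytically dead version by the joint route. This checks whether contaminating enzymes are breaking down the RNA.
4. Measure cap release from all three side by side, with enzyme concentration and activator excess matched.
5. Read activity confined to the co-expressed deletion as a false negative from mixing.

A stretch cleared in this way should be labelled as dispensable in vitro, since it could still matter in living yeast. Approve the screen with this second round added, and leave the diagram unshaded until that round is finished.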